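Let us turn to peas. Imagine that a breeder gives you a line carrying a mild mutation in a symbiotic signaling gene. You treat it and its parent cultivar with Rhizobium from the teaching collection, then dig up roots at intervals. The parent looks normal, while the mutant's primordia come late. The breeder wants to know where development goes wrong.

Remember that you have timed two organisms together. An indifferent partner can exaggerate a mild mutant's early trouble without delaying its parent, however often you replicate. So rank several strains by the parent's shoot dry weight under low nitrogen. Repeat the time course on both lines with the best strain and your original, equally dosed. Defects that persist with both count against the allele under those conditions, while a lag that shrinks is strain-dependent. The slim evidence comes from Medicago, so this comparison is how you find out about peas.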